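What comes along with a sample can silence the test for it. In my reading on seawater, combining two extracts makes positively charged surfactants harder to detect with a dye, because it reunites them with negatively charged ones that mask them.

Blood culture sequencing seems similar. Removing human cells can leave DNA extracts that quickly shut down the instrument's tiny pores, probably because impurities carry over. The microbial DNA is there but goes unread, so again a weak output says little about what went in.

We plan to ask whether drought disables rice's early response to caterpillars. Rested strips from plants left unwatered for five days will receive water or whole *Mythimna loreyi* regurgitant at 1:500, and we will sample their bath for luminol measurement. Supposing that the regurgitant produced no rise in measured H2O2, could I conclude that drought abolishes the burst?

My peroxide would also reach the test in mixed company. Regurgitant is the counterpart of the masking surfactants and impurities, and luminol that of the dye and pores. Even at 1:500, crude regurgitant suppresses the light and can leave responding strips looking inert. I could be blaming drought for an assay failure.

I can't simply omit the offending step, as those analysts can, because it is my stimulus. Instead I will dialyze it, unheated, across a 3.5 kDa membrane and verify recovery of 2 µM H2O2. I will then apply the retained portion at 1:100 and follow it for five hours, interpreting a flat drought trace only if strips from watered plants respond.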